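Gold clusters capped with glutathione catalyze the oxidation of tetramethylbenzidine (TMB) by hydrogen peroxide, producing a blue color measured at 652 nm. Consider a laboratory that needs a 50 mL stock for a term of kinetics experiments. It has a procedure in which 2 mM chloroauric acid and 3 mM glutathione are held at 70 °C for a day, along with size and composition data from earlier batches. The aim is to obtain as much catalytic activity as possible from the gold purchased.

Bring the mixture to about pH 10 before heating it. For 50 mL, add 700 µL of 1 M NaOH and verify with a meter. Left alone, the mixture stays near pH 2 and yields a catalyst some 30 times slower, a loss that size and ligand measurements do not expose. The assay has a separate requirement and should be run near pH 3. Because the best synthesis pH is not firmly established, prepare a small portion without base and compare initial rates per unit of gold, subtracting a cluster-free blank.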